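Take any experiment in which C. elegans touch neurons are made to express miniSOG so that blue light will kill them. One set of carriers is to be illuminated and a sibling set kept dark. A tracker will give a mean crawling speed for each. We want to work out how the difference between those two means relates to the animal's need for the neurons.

Measure dark carriers against transgene-free siblings and wild type before interpreting that difference. The reason follows from what goes into each mean.

Let W be wild-type speed. Noncarrier siblings crawl at N = W − b, where b is any cost of strain background. Dark carriers crawl at D = N − c, where c is any cost of carrying the transgene. Illuminated carriers crawl at L = D − a − e, where a is the further cost of killing the neurons and e is the effect of light alone.

The usual comparison gives D − L = a + e. It contains neither b nor c, so it cannot reveal an impaired control. Yet touch-neuron miniSOG worms can crawl poorly in the dark. In an already impaired animal, a could be near zero even though healthy worms need the neurons. The dark defect is known from one strain and results vary between labs, so obtain b = W − N and c = N − D for your own line.

1. Raise dark carriers, noncarrier siblings, wild type and mec-4 mutants to young adulthood at 20 °C on OP50-seeded NGM. Use hermaphrodites on food, because touch-insensitive males stay active and the mutant deficit shrinks greatly off food.
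2. Settle the plates for 30 minutes in an isolated chamber. Record under red light for 15 minutes at 20 Hz.
3. Compare speeds, accounting for plate effects. The mutants should be slow. Fix the assay if they are not.
4. If D matches N and W, illuminate carriers and noncarriers at 470 nm and 1.7 mW/mm² for 4 minutes. Keep them dark for about 18 hours, then track them beside unilluminated siblings. The noncarriers supply e.

With a normal baseline and e near zero, read D − L as the effect of losing the neurons. If D falls below N or W, distrust a null and move to another line or acute silencing.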